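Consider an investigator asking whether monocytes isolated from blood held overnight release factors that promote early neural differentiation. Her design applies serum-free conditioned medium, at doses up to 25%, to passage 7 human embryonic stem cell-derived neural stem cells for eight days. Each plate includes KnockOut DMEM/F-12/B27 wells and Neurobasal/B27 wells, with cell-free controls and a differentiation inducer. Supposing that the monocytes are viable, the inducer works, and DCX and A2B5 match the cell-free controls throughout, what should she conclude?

The usual practice is to compare treated wells with controls and call an unchanged marker negative. Its weakness is that the recipient culture can determine whether a response appears. In one human neural stem cell line at least, monocyte secretions reduce proliferation in Neurobasal with B27 without moving DCX or A2B5, whereas both markers increase in KnockOut DMEM/F-12 with B27. The A2B5 increase is missing at passages 20–30. A negative obtained solely in Neurobasal, or a flat A2B5 result from old cultures, thus needs repeating.

This investigator's design already contains cells below passage 10 in KnockOut DMEM/F-12 with B27. Her conditioning is serum-free, the secreting cells are alive, and the inducer demonstrates that the cultures and stains can register differentiation. The ordinary reading is sound, and no further change of medium or stock is called for.

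She should divide positive cells by total cells in each well and present the treated-minus-control differences across donors, with confidence intervals and the underlying counts. Her report should name the line, passage and media, and state that these monocyte preparations did not detectably raise either marker under those conditions.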